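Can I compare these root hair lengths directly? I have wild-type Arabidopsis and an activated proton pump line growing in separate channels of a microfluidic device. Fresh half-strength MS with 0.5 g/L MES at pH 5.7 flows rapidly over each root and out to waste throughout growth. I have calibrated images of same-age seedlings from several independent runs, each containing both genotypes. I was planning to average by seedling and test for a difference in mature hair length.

Yes, your plan is suitable. The time to worry about such lines is when they grow on agar or in still liquid with little buffer. There, released acid accumulates and shortens the hairs, sometimes enough to reverse the genotype ranking, and you would want a parallel set with 10 mM MES. Your roots are rapidly washed with fresh medium that then goes to waste. Acid is carried away, and both genotypes are bathed at the pH you supply, so you can analyse the images you have.

1. Code the filenames so that whoever traces the hairs does not know the genotype.
2. Choose the mature region by the same rule for every root. Hairs close to the root tip are still growing and would pull the mean down.
3. Trace each hair from base to tip using the image calibration. Apply the same exclusion rules to both lines for hairs that leave the focal plane or meet a channel wall. Record how many you exclude, since long hairs are the most likely to be lost.
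4. Aim for several hundred hairs per genotype, spread across seedlings and runs, and calculate one mean for each seedling. Hairs from a single root are not independent replicates.
5. Plot those means by genotype and run. Fit a linear model with seedling mean as the response, genotype as the factor of interest and run as a block. Look at the residuals for strong skew or unequal spread.
6. Report mutant minus wild-type length with its confidence interval, together with the numbers of seedlings and runs. Give the medium, flow rate and seedling age in your methods.

You can read the result as the genotype difference in mature hair length under your perfusion conditions. Final length reflects both how fast and how long a hair grew, so describe it as a length difference unless you also have time-lapse measurements.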